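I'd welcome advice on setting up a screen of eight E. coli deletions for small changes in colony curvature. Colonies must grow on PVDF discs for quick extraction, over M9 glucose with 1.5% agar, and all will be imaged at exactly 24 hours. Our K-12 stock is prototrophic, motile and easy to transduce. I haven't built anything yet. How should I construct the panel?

Differences in age often confound shape comparisons, but your fixed imaging time covers that.

Notice, however, that a carrier added for convenient handling also becomes the growth surface. Anything that the old surface did for free, such as keeping its occupants stationary, may be lost in the exchange.

Your discs do just this. E. coli on PVDF remains able to move by flagella despite the 1.5% agar underneath. A panel made directly from your stock would give misshapen, inconsistent colonies, and modest curvature phenotypes could be scored as negatives.

Start by deleting *fliC*, which encodes flagellin, to get colonies that are reproducible and symmetric about their axes. Add a constitutive chromosomal fluorescent marker, and then move each of the eight deletions into this strain, keeping the marked ΔfliC parent as your control. There is no need to remove phase-variable adhesins such as *flu*. Check that the parent's outlines are circular and its replicate profiles overlap before you build the rest.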